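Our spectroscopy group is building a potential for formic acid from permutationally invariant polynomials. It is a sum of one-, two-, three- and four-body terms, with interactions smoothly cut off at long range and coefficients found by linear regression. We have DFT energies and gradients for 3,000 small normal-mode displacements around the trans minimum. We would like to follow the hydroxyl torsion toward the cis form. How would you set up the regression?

Begin with three extra calculations: free H, C and O, each in its ground spin state with your existing DFT settings. Hold your one-body terms at those energies. Regress on E_total − 2E0(H) − E0(C) − 2E0(O) together with the gradients, and disable any automatic centering or intercept.

This matters most because your polynomials are body-ordered, just like the atomic cluster expansion. Once atoms separate, only the one-body terms survive. If those add up to the average training energy, the model need not bind the molecule at all, and beyond your small displacements it can slope downward where the trans-to-cis barrier should stand. Held-out displacements won't warn you, and may slightly prefer that model.

Next, apply an inner cutoff to the higher-body terms, keep a low-degree pair term for repulsion, and penalize rapidly varying polynomials most heavily. Set the penalty using validation data plus a few wide DFT scans.

Direct support for this reference choice is limited, so verify the result at torsional geometries you did not tune on. Aim for a qualitatively correct barrier. For a height accurate enough for spectroscopy, add training points along the path.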